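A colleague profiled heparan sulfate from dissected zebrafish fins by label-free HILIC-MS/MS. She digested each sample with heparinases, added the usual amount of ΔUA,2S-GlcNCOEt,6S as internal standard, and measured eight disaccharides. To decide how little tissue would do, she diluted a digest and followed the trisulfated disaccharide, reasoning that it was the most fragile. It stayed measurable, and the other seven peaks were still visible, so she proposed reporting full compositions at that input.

Her test may have followed the wrong analyte. The internal standard can contribute background to its closest relative, ΔUA,2S-GlcNAc,6S, so that peak can persist however little tissue is present. This disaccharide may need roughly ten times more material than the rest, although evidence for that figure is thin. She should inject replicate blanks containing only internal standard and extract all eight analytes' transitions. Background that grows with the spike comes from the standard. She should then use the smallest spike giving precise areas and choose an input that clearly exceeds those blanks.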